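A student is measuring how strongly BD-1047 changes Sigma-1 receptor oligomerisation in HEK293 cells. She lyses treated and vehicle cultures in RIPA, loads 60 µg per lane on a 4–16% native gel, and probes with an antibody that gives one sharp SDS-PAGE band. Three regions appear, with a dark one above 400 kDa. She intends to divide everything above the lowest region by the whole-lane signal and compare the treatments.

An immunoblot records everything the antibody binds. Write the lane's signal as P + O + B, where P is receptor protomer, O is receptor oligomer and B is non-specific binding. A clean SDS-PAGE result does not make B zero, because native samples present different epitopes and complexes. In heavily loaded RIPA lysate, B can account for essentially the whole top region.

Her proposed ratio would then be (O + B)/(O + P + B), whereas the receptor's oligomer fraction is f = O/(O + P).

Define b = B/(O + P). Dividing through shows that her ratio equals (f + b)/(1 + b). If background equals the specific signal, b is 1, and a true fraction of 0.2 reads as 0.6. Every difference between treatments is also halved. She therefore needs to identify B and leave it out.

1. Deleting the receptor removes O and P but leaves B. She should run knockout and wild-type lysates on one native gel and accept only regions that disappear. This is the deciding control.
2. Lighter loading reduces the top background but can lose weak oligomers. She should compare 25 and 60 µg, keeping the heavier load only if the regions remain separate. Fading alone does not identify B.
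3. An antagonist shifts receptor from P to O. She should treat intact cells with 2 µM BD-1047 for three hours and confirm that the lowest region weakens while the middle strengthens.
4. If these checks agree, she should label the top non-specific and calculate O/(O + P) and P/(O + P) within each lane. A separate denaturing blot is an unsuitable denominator, because antibody reactivity appears to differ between formats.

P may include dimers, and these fractions describe extracted receptor only. Support for the assignment is narrow, so a new antibody, cell line or detergent calls for another knockout comparison.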